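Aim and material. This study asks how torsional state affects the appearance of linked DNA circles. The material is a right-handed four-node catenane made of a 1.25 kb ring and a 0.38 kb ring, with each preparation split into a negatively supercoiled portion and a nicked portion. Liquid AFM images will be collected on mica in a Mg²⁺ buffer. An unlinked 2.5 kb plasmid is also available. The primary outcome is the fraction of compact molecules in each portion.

Hypothesis. We expect the nicked portion to contain more clustered molecules. The usual expectation that supercoiling compacts DNA requires plectonemes to survive deposition. On Mg²⁺-treated mica most do not, because writhe can convert to twist while ΔLk = ΔTw + Wr stays fixed. Right-handed catenation, however, induces positive writhe, allowing a nicked large ring to fold into a loop encircled by the small one. Negative supercoiling works against this fold.

Deposition control. Before examining catenanes, we will count self-crossings on the unlinked plasmid in both states, using identical buffer. The directional hypothesis applies only if the supercoiled plasmid retains few of its roughly ten expected crossings. Torsional state will be verified by electrophoresis and never inferred from openness.

Primary analysis. A blinded scorer will count crossing regions and their outgoing branches, assigning each catenane to the open, taut, bow-tie, clustered or unclassified category. Untraceable molecules will remain in the denominator, since excluding them would preferentially remove clusters. We will report the nicked minus supercoiled difference in clustered fraction, with uncertainty across preparations.

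Topology analysis. Molecules qualify if their crossings are separated, sampling is 0.5–1 nm per pixel, and contour lengths fall within about 7% of expectation. Height profiles will be taken along both duplexes at each crossing, and the duplex with the greater full width at half maximum will be assigned as overpassing. Reliability, defined as 1 − (smaller width / larger width), will be flagged below 0.26, subject to recalibration on hand-labeled crossings. With per-crossing accuracy p, all four assignments are correct with probability about p⁴. We will therefore reverse the least reliable assignment and report whether the topology changes.

Limits. Support for the hypothesis comes from a single similar geometry, and its mechanism lacks independent confirmation. We will use a two-sided test and will not extend conclusions to left-handed links, much larger rings or Ni²⁺ deposition, which preserves more writhe.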